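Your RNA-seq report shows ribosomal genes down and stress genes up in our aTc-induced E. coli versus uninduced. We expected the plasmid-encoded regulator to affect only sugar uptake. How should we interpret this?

This is most likely the general signature of slower growth, rather than evidence that your regulator directly controls those genes. E. coli cuts ribosome synthesis and raises stress responses, largely through ppGpp and RpoS, under many limitations.

There are three main explanations, likeliest first:

- Overexpression is burdening the cells. Raised ibpA, dnaK and groEL would point to misfolded protein. Use less aTc or a shorter induction.
- The regulator is working as expected and restricting carbon supply. This fits if the affected sugar is your main carbon source, and the signature should fade on a substrate using an unrelated transporter.
- The cultures were harvested at different growth stages, or induction itself slowed them. Adding aTc at inoculation can slow cells carrying even an empty tet vector. Check the harvest ODs, dose and timing.

I would first compare growth curves for the regulator, empty vector and ideally a DNA-binding mutant, each with and without aTc. Slowing with empty vector implicates the induction system, slowing with both proteins suggests burden, and slowing only with the active regulator implicates its activity.

For repeat sequencing, use the lowest effective dose, induce triplicates at about OD600 0.5 in LB, and sample into RNA stabiliser after 10 minutes, before growth diverges. Compare against induced empty vector, having checked that it grows normally with that timing. Meanwhile, treat the sugar uptake changes as provisional too, since those genes also respond to growth and cAMP.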